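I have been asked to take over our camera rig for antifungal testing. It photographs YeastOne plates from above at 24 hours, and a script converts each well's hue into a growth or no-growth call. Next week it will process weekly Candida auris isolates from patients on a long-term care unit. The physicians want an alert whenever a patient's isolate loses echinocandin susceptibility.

What is my camera really measuring? Hue tracks metabolism, and wild-type C. auris can keep every caspofungin well pink even while its growth is inhibited. An FKS1 mutant can give the same picture, so no adjustment of my hue cutoff will separate them.

I need the script to hold any fully pink caspofungin row for manual review that day. I'll put the plate over a magnifying mirror, compare the well bottoms with the drug-free control, and enter the lowest concentration where growth falls by about half, marked as a growth endpoint. Only if there is no such well will I accept an off-scale value. Other rows can keep their first purple or blue well, even if pink returns higher up.

I'll leave anidulafungin and micafungin on color, because judging their growth would let more resistant isolates through. My alert will fire when either is above 0.25 mg/L and will request FKS1 sequencing. Caspofungin alone won't trigger it.

The evidence behind this off-label reading and cutoff is narrow, so first I'll run sequenced mutants and wild types, including all-pink ones, with a blinded colleague and parallel reference microdilution.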